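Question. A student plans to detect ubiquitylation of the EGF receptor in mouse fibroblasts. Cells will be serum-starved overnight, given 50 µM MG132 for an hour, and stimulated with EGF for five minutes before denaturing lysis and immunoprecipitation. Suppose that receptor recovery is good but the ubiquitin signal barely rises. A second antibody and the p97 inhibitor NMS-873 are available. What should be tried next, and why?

Model answer. The design demands a fast burst of tagging from cells whose disposal route has long been closed. Where tags are normally reclaimed during disposal, the backlog holds on to them, and the loss of new tagging can exceed the gain from protecting products.

Here the backlog consists of ubiquitylated proteasome substrates, and the receptor is the latecomer competing for what remains. The student could mistake a deprived reaction for a poor antibody or an unresponsive receptor.

In human cells, pretreatment with either MG132 or NMS-873 can strongly suppress UV-induced ubiquitylation of the repair protein DDB2, probably by lowering free ubiquitin. With p97 inhibited, DDB2 accumulates on chromatin despite being less modified. Exchanging the drugs may therefore reproduce the problem. Since laboratories report mixed results, and this is another substrate in another species, it remains a suspicion to test.

The student should repeat the experiment without inhibitor, sampling at perhaps 2, 5 and 15 minutes, beside MG132-pretreated cells. Each treatment needs a no-EGF control. Ubiquitin signal should be divided by recovered receptor and normalized to unstimulated vehicle. Stronger induction in vehicle would show suppression, while loss of free ubiquitin and of a second induced conjugate would point to general depletion. If vehicle wins, the pretreatment should be abandoned.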